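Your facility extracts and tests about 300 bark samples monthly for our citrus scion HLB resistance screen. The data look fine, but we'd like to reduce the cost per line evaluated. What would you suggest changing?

I'd first reduce the number of samples per line by screening in stages, since extraction and labor usually cost more than the PCR. Test three or four plants per line once your susceptible checks are reliably positive, often about six months after inoculation. Drop lines with reproducibly high leaf titers, and save full replication and later time points for the rest.

If your scions grow on infected rootstocks, switch routine testing to leaf midribs and don't discard on bark alone. Resistant scions can have positive stems, occasionally strongly so, probably because bacteria move up from the rootstock and qPCR also counts dead cells. Confirm finalists by grafting budwood onto healthy sweet orange, then cutting the scions back and testing regrowth.

If you already have leaf data, you can check the staging rule for free by seeing whether you would have lost any good lines.

After that, I'd try these in order:

- Combine midribs from several positions on each plant into one extraction, which also evens out patchy infection. Keep plants separate, because they are your replicates.
- Run single wells in the first stage, repeating negatives and results near the cutoff.
- Duplex CLas with the plant control in 10 µL reactions, if that isn't already the setup.
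- Compare plate-based CTAB or magnetic bead extraction with the current method if kits dominate the bill, counting labor too.

Validate any assay change on about 30 samples, including weak positives. Avoid pooling different lines, as one susceptible line will mask a resistant one. Delivering tissue already chopped, weighed and racked in grinding tubes is also worth pricing, because it removes much of the handling.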